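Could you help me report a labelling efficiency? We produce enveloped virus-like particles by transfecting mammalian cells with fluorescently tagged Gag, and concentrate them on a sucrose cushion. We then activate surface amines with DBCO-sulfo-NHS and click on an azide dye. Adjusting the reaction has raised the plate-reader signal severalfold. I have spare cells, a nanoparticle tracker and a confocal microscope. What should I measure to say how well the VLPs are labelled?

Dividing total dye by total particles could credit your VLPs with label that they do not carry. The cushion also collects extracellular vesicles (EVs), which can react far more strongly despite budding from the same cells. A minority of EVs can hold almost all the dye, leaving only about one VLP in twenty detectably labelled. Raising the bulk signal does not rule this out. Different membrane protein content is the likely cause, though that is unproven.

Begin by supposing that EVs explain your signal.

1. Count VLPs by fluorescence tracking and all particles by scattering. The EV fraction is f = 1 − VLPs/total.
2. Determine mean dyes per particle, M, subtracting a control without DBCO. EVs would need M/f dyes each to account for everything.
3. Make the key comparison by labelling EVs from mock-transfected cells and measuring their dyes per particle, E. Match your mixture's EV concentration, reaction conditions and culture history. EVs from untransfected cultures grown to plateau can take up substantially more dye.
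4. Estimate dyes per VLP as (M − fE)/(1 − f), propagating replicate errors. If E matches M/f, VLP labelling is indistinguishable from zero. This assumes that mock EVs resemble those produced with VLPs.
5. Image both colours and count Gag-only, dye-only and double-positive particles, treating peaks more than about 200 nm apart as separate. Report double positives divided by all Gag-positive particles as your efficiency.
6. Compare the dye-only share of imaged particles with f. Agreement suggests that nearly every EV is labelled, although unlabelled EVs remain invisible.

Compare the populations' brightness too, because a VLP scored negative by confocal imaging could still hold tens of dyes. The evidence comes from one production system, so let your own measurements decide. If both imaging and the balance point to EVs, use them as your carrier or test genetic display on the VLPs.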